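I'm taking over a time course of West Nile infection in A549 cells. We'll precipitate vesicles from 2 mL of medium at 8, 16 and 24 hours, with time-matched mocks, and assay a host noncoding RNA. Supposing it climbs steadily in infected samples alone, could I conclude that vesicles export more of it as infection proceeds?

I notice that I'd be inferring where a molecule sits from what it's collected with. Methods that can't tell residents from neighbours overcount residents. I remember this from biofilms, where cells merely lying on the glass are scored as attached unless someone washes them off.

In my pellets the neighbours are virions, and they too accumulate with time. If this RNA associates with them, I could get the whole curve with no change in vesicles.

The useful fact is that moderate heat ruptures flavivirus particles while surviving vesicles keep their RNA shielded. Every clarified sample, mock or infected, will get RNase A at 1 U/mL followed by 56°C for an hour. Heat by itself would remove infectivity but leave some viral RNA. I'll then spin at 3,000 × g for 15 minutes and precipitate the supernatant. Preservation evidence is only qualitative, so I'll compare this RNA in treated and untreated mocks, and confirm negative viral RT-PCR at 24 hours before interpreting any remaining climb.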